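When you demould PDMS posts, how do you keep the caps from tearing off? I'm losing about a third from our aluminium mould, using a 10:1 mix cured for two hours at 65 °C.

Most likely the caps are catching as they squeeze through the narrower shaft holes. Free the edges, run ethanol or isopropanol between the PDMS and the cooled mould, and soak for 10 to 15 minutes. Then ease the posts out a row at a time, keeping them wet and pulling along their axis.

Undercuring is next, since a thick mould spends part of those two hours warming up. Keep 10:1 but try four hours at 65 °C, saving any hotter bake until after release because it reduces stretch. Sticking adds to the load, so clear out old fragments and apply a light coat of a release agent such as Ease Release 200, washing the posts well if they will meet cells. Trapped air also weakens the necks, so degas the filled mould for about 30 minutes, venting two or three times.

To tell these apart, inspect the breaks under a dissecting microscope and mark their positions. Tackiness means undercure, smooth hollows mean bubbles, and repeated failures in the same cavities mean burrs or sharp corners that need polishing.

If they still tear cleanly under the cap, the overhang is probably too large. Round that junction and reduce the cap diameter, or use a split mould. Without remachining, you can cast plain posts and attach punched caps with uncured PDMS.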